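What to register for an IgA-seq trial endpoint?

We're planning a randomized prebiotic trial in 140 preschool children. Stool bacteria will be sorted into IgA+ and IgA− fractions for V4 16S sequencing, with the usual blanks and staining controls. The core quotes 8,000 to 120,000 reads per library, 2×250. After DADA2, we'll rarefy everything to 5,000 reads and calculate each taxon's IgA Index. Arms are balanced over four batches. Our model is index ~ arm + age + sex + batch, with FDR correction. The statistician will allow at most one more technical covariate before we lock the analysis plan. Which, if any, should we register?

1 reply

With randomization and balanced batches, an extra covariate is mostly there to improve precision, so it should track something that moves the index within a batch.

Sort purity is one candidate, but your staining controls and batch term should cover much of the technical drift. The percentage of IgA-coated bacteria is tempting, but the prebiotic could change it, and adjusting for it might remove part of your effect. Sorted cell yield matters for reagent contamination, although that is specific to certain taxa and better judged from your blanks.

Read depth looks as though rarefaction has already dealt with it. That would be true if a subsampled deep library were equivalent to a shallow one, but you are denoising first. By default, DADA2 infers variants separately in each library, does not call singletons, and needs enough reads to distinguish a rare variant from an abundant neighbor's errors. A taxon at 0.025% contributes about two reads out of 8,000 and is often lost. At 120,000 it contributes about thirty, is usually recognized, and then has roughly a 70% chance of surviving your subsampling. Cutting both libraries to 5,000 cannot restore what the shallow one already lost.

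That matters here because the IgA Index compares log abundances from two separate libraries, and a zero replaced by a pseudocount can swing it substantially. If a child's positive fraction was sequenced much more deeply than the negative, rare taxa risk looking more coated than they are. Abundant taxa should barely move, but your endpoint covers every taxon, and even a fairly common one can be scarce in one fraction.

I would register the log ratio of IgA+ to IgA− reads entering DADA2, calculated for each sample. It costs one degree of freedom among 140 children. Since read yield could partly reflect treatment, prespecify your original model as a sensitivity analysis. I'm reasonably sure this is the best use of the slot, though the gain may be modest outside the rarer taxa.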